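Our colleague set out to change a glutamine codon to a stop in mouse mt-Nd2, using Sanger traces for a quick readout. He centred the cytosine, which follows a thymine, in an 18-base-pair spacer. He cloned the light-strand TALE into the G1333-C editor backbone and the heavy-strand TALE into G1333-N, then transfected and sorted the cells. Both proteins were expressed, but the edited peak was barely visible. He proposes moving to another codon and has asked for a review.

Swap the halves before abandoning this codon. The glutamine cytosine lies on the coding strand, here the light strand, and his arrangement favours heavy-strand editing. G1333-C belongs on the TALE recognizing the strand opposite the target, so put it on the heavy-strand TALE and G1333-N on the light-strand TALE. Evidence for light-strand targets is limited, so compare both arrangements in sorted cells after a week.

Then deep-sequence the mitochondrial genome. If off-target editing exceeds untreated levels, lower expression with a 3′ hammerhead ribozyme, T2A linkage or both, and recheck the target.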